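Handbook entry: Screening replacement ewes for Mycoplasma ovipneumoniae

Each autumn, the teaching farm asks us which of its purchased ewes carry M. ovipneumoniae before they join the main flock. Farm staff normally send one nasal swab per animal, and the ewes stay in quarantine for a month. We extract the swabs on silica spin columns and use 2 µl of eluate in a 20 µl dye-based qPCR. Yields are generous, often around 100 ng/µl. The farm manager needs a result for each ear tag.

1. **Request nasopharyngeal swabs.** Have a trained sampler pass a long swab ventromedially through one nostril, judging depth by the distance to the inner corner of the eye. This site gives more target, less background DNA and less inhibition. Nasal swabs can miss most carriers however you run them.

2. **Measure total DNA.** Roughly 200 ng per reaction, which our nasal extracts reach, is a warning sign. No cutoff is validated, and background DNA is only a suspected cause of inhibition.

3. **Run every extract both neat and at 1:10, including neat negatives.** This is the essential bench step. Columns can leave enough inhibitor to erase the signal, so dilution may reveal several times more positives. Relieving more than 3.3 cycles of delay outweighs the tenfold loss of target. Accept amplification with the correct melt peak in either well.

4. **Calculate ΔCq = diluted Cq − neat Cq.** Uninhibited extracts give about 3.3, the magnitude of the standard curve's slope. Clearly smaller or negative values indicate inhibition.

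5. **Count dilution-only and neat-only positives.** Choose the working dilution from these counts, because the most inhibited extracts have no neat Cq and disappear from ΔCq summaries. If ΔCq is near 3.3 and nothing is rescued, use neat DNA.

6. **Quantify inhibited samples from the diluted well, multiplied by ten.** Check a further dilution or a spiked control, since some inhibition may remain.

7. **Check a subset, including negatives, by conventional 16S or nested rpoB PCR with sequencing.** Related mycoplasmas also give 16S bands, so a band alone is insufficient.

8. **Report nasal results as detectable shedding.** A negative does not clear a ewe of carriage.

Evidence for the size of the gain is limited, so repeat steps 3 to 5 whenever the kit or master mix changes.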